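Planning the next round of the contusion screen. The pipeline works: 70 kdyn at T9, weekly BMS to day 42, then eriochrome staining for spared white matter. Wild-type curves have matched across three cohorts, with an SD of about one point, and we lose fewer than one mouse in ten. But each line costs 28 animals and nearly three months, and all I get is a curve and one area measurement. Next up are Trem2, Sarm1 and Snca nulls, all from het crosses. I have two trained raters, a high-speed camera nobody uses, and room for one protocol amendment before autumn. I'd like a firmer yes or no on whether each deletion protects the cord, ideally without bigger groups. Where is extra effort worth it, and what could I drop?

Put the effort into the cords you already collect. With 14 per group, you can detect about 1.1 BMS points, but locomotion alone can miss tissue protection. Cut serial sections for lesion volume, and stain adjacent sets for axons, neurons and caudal serotonin fibres. Axon counts matter especially for Sarm1 and Snca, and add Iba1 with a lipid stain for Trem2.

Injured Snca nulls can step worse despite better sparing, possibly from weak dopamine drive. Amend to rescore them and their controls 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) on days 7 and 14, keeping curves drug-free. Improvement only in nulls, without increased activity, suggests underdriven circuits.

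Also include ladder crossing, filmed at baseline and endpoint. It separates mice that step well, but adds little below BMS 5.

Drop scoring on days 21 and 35, keeping both raters blind. Interleaving lines could let you share wild types, provided backgrounds and drug exposure match.

Prespecify one tissue endpoint and a worthwhile effect size, adjusting for displacement. Call a no only when the confidence interval excludes that benefit.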